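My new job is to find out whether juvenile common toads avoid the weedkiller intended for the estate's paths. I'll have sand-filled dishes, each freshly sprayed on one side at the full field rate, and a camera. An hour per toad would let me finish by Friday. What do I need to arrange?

I need overnight filming with infrared. These toads spend about half their first hour even on products they clearly avoid across a day, so finding nothing would tell me only about that hour.

I can economize on scoring instead. Hourly positions shift the group mean by only about a percentage point at most, though a marginal effect could lose significance. For each toad I'll take treated positions as a percentage of treated plus clean, then test the values against 50% with a Wilcoxon signed-rank test. I'm booking 24 hours per animal.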